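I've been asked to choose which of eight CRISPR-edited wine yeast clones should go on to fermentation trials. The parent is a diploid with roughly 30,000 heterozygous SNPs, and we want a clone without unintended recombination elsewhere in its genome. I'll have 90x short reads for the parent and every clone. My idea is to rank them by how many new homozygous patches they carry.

That ranking could hinge on tiny patches. In laboratory hybrid yeast, tracts under ten SNPs, especially two or three, sometimes contain calls that spores contradict despite good coverage, perhaps through diploid miscalling. Tracts with ten or more survive checking.

I'll borrow ten as a trial threshold for our strain, then rerank at two. If the winner changes, I'll Sanger sequence about ten short patches and a few long ones in clones and parent. Small patches can be real, so they stay listed. I'll choose on patches with at least ten SNPs plus verified smaller ones.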